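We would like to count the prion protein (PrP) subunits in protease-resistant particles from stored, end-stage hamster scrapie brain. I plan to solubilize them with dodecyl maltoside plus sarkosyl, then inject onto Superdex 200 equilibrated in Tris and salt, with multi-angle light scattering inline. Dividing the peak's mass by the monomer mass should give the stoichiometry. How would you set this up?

First inject your detergents alone at the sample's concentrations. Micelles scatter strongly near albumin, where some hamster prions also elute in detergent-free buffer despite being large multimers. Your calculation could turn a micelle signal into a PrP dimer or tetramer.

Experience varies among labs, so check your load and peak on 4–48% iodixanol gradients (200,000 × g, 1 h, 4 °C) against 15–665 kDa standards. Calculate no subunit count from a peak the blank reproduces, and report the size bound from sedimentation instead.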